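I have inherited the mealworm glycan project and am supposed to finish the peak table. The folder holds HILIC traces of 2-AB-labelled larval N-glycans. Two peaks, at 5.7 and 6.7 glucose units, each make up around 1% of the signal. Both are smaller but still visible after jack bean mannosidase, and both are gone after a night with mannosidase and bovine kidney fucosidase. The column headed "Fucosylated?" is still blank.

I should run a β-N-acetylglucosaminidase digest on its own and get both masses before filling in that column. Writing "yes" would assume the fucosidase did only one thing, yet the kidney preparation may hold up to about 0.2% glucosaminidase. Given all night, that could take off a protective GlcNAc and leave mannosidase to finish the job, with no fucose involved.

What would I expect then? If these are Man4GlcNAc2 and Man5GlcNAc2 with one extra GlcNAc each, glucosaminidase should move them to about 5.2 and 6.2. That would establish the cap without excluding fucose, so I still need compositions, allowing 203.08 Da per GlcNAc and 146.06 Da per fucose.

I don't know that our vial is contaminated. I can find out by giving it a fucose-free, GlcNAc-capped standard under identical conditions and watching for GlcNAc loss.

For now, both rows will say "possibly GlcNAc-terminated; fucosylation not established." Their abundances will come from the undigested trace, since mannosidase has already eaten into them.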